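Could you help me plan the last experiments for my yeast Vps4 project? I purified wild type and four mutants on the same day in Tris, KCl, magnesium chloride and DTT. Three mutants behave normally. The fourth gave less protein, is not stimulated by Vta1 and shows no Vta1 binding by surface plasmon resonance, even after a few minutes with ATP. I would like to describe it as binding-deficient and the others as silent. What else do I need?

Both descriptions need a second purification condition. Your buffers lacked nucleotide, and AAA-ATPase variants can differ in how they tolerate that. A capable mutant may look inactive, while an abnormal one may pass for wild type. Your short ATP incubation does not rule this out, and neither does agreement between two assays on the same stock.

Here is how I would proceed.

1. Grow fresh cells for all five proteins and divide each batch before breaking them. Take one portion through your existing protocol. For the other, include 1 mM ADP from lysis to the final column, leaving magnesium and all other ingredients unchanged. This is the step that matters most.
2. Determine yields with Bradford, as ADP interferes with UV readings. Improved recovery of the fourth mutant would be a warning, although the other three could change behaviour without any yield problem.
3. Divide the stock's ADP concentration by its assay dilution to find the carryover. At fiftyfold, that is 20 µM. Top up the other reactions to match, so direct inhibition cannot explain a difference.
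4. Measure specific activity alone and with saturating Vta1. Show both numbers alongside fold stimulation, which can fall simply because basal activity rises.
5. Run both preparations over your sensor with matching ATP in the sample and running buffer. Look at dissociation too, because a mutant can bind yet fail to let go.
6. Repeat with independent preparations, always using wild type from the same condition as the reference.

If the fourth mutant fails both ways, you have a firmer case. If the ADP preparation binds, say so, and write that the mutant did not bind when purified without nucleotide. Call the others silent in these assays only if they match wild type both ways. Check cargo sorting in yeast as well.

This effect is documented for just one enzyme, so treat the first round as a pilot. ADP may lower yield or binding signal, and it is not necessarily closer to cellular conditions. Before explaining any rescue, examine folding, oligomerisation and bound nucleotide.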